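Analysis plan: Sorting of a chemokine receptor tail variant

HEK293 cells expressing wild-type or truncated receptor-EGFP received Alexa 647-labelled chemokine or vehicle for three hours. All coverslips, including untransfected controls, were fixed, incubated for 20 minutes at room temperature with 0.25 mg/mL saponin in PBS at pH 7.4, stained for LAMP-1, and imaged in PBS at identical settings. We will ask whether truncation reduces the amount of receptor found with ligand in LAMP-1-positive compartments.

**Validity of the readout.** EGFP can be hidden in acidic compartments of live cells, and sometimes in fixed cells that were never permeabilized. Every coverslip here received saponin at neutral pH, so we will analyse the green intensities directly, without a pH correction or additional treatment.

**Measurement.** An analyst blinded to construct will segment LAMP-1-positive compartments, subtract local background, and set detection thresholds from untransfected cells. The primary outcome will be the fraction of each cell's EGFP inside those compartments. We will also record the proportion of ligand-containing compartments with detectable EGFP.

**Comparison.** Values will be averaged within each independent experiment. We will subtract the vehicle value from the primary outcome for each construct, then report the difference between constructs with a 95% confidence interval.

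**Interpretation.** A lower value for the variant will be read as less intact tag in late endosomes and lysosomes, which LAMP-1 does not distinguish. Attributing that difference to sorting rather than digestion will require follow-up with lysosomal protease inhibitors. Signals below threshold will be reported as not detected in permeabilized cells.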